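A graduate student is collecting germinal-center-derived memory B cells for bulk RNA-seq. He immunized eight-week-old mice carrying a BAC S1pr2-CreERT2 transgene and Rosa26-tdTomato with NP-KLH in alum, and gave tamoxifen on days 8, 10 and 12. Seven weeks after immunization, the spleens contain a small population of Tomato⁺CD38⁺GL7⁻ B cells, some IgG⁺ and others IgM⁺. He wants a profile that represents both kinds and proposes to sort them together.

**1. What must he establish first, and what does it show here?**

He must establish when Cre could have acted, because that decides what red cells are. With constitutive BAC Aicda-cre and a sensitive reporter, weak Aicda expression can label developing B cells. Their naive descendants survive CD93 exclusion and can make up most labeled mature cells in young unimmunized mice. That setting calls for comparing transitional with mature labeling and demanding further evidence of memory.

His driver, however, is S1pr2-CreERT2. Within the B lineage it marks germinal center cells, and it was activated during the response. Aicda expression in developing cells cannot trigger it, so the usual reading of the label is appropriate.

**2. How should he carry out the sort?**

He should gate live singlets and exclude CD3⁺ cells, since follicular helper T cells can also be labeled. Next he selects CD19⁺B220⁺CD138⁻ cells to remove plasma cells, followed by CD38⁺GL7⁻ cells to remove ongoing germinal centers. He then collects all Tomato⁺ cells, regardless of isotype. Finally, he reruns a small aliquot to confirm purity and lyses the rest for RNA. If numbers are low, he can pool spleens, treating each independent pool as one replicate.

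An immunized littermate given no tamoxifen provides the ordinary check for leak. Background labeling differs among lines and laboratories, so he should look at that control in his own colony.

**3. Would requiring class switching, CD73, CD80 or PD-L2 improve the sample?**

No. Those requirements are worth their cost when labeled naive cells crowd the gate. Here they would discard real IgM⁺ or marker-negative memory and skew the profile he wants. He should proceed as proposed and describe the sample as memory descended from germinal center cells labeled around the tamoxifen pulse. He should not assume that all Tomato⁻ cells are naive, because labeling is incomplete.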